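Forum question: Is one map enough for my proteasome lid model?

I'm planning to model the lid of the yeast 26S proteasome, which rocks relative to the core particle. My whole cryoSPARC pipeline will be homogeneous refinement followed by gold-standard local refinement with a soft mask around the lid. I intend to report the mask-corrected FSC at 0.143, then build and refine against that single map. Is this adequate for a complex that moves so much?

Best answer: Go ahead with that one map, and report the mask-corrected FSC as you propose.

The time to consider two maps is when you build into a 3DFlex reconstruction. Some of those carry spurious high-resolution correlation in the unmasked half-map FSC even though the tightly masked curve looks fine. If a conventional refinement of the same particles lacks the feature, one option is to place the mobile parts in a filtered 3DFlex map and refine the full model against the conventional one.

Your pipeline contains no flexible refinement. Local refinement assigns each particle a rigid pose and learns no deformation, however much the lid rocks. You will already have the conventional map that the other procedure ends up refining against.

Do the ordinary validation. Keep the half-sets independent and the mask soft, look over the FSC plot including the noise-substitution correction, and estimate local resolution so that you only model side chains where the density supports them. Then refine the whole lid against your local refinement map and report its geometry and map-to-model FSC.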